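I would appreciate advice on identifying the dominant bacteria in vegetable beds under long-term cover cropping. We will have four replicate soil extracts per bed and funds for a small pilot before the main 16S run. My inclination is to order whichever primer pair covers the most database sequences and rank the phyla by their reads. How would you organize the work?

Spend the pilot on comparing reads with qPCR, because coverage alone can mistake even the direction of a bias. In forest soil annealed at 53°C, 967f/1391r is predicted to cover Bacteroidetes badly but overrepresents them against qPCR. Perhaps they really outamplify other groups, or perhaps the prediction is too severe and the qPCR also runs low, with neither account the clear favorite. Be ready for such a reversal in your beds, where it could reorder the ranking.

Begin with a shortlist that includes 341f/785r, which does well in forest soil on coverage, richness and qPCR agreement. Take 3′ mismatches seriously, as they impede extension and lose taxa.

Give each candidate two scores. One is its total number of mismatches. The other is the PrimerProspector weighted score, which charges 0.40 per non-3′ mismatch, 1.00 per 3′ mismatch, 1.00 per non-3′ gap, 3.00 per 3′ gap and an extra 3.00 for a mismatched last base. Low scores are best. Note the groups each method expects you to miss, since the lists differ and the more forgiving count can prove the closer guide.

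Next, sequence one set of replicated extracts with every pair. From those very extracts, measure total bacteria, the abundant groups and the groups on either list by qPCR. EUB338f/EUB518r and Bact1369f/Prok1492r will serve for totals, with plasmid standards spanning 10³ to 10⁸ copies per μL.

Now comes the decisive step. Express each group's copies as a fraction of the total and set that beside its read share. Mark every difference that exceeds replicate variation, whether the reads are too plentiful or too scarce. Where one affects your ranking, test a mock community of known makeup by both methods, and replace the sequencing or qPCR primers that get it wrong.

Commit the main run to the pair with the best balance of qPCR agreement, richness at a common depth and few chloroplast or mitochondrial reads.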